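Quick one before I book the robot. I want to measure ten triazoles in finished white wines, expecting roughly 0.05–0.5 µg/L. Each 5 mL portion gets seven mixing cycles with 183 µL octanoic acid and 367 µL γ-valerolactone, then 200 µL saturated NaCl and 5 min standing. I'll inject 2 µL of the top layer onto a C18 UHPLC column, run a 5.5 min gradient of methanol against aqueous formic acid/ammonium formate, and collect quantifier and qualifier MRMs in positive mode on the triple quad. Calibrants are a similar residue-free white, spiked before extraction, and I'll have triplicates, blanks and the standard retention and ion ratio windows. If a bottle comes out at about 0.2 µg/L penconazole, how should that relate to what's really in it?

Let's start with what the detector counts: ions of penconazole's precursor mass that break into two chosen fragments at its retention time. At 0.2 µg/L, our 5 mL holds 1 ng. Penconazole is hydrophobic, so most should enter the roughly 0.2 mL octanoic acid layer, putting something like 10 pg on column. That is comfortable for a modern triple quad.

Could something else in wine give the same signal? We also extract esters, fatty acids and some phenolics, and a short gradient invites coelution. But an impostor would have to match the precursor, both fragments, their ratio and the retention time. Something contributing substantially to just one transition would push the ratio out of its window. If penconazole were absent, we would expect baseline or a peak that fails those criteria, and the unspiked white shows us that background. An interferent unique to one bottle that passes every check is possible, but unlikely.

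Could something hide the signal? Coeluting octanoic acid or wine components may suppress ionisation, and ethanol affects partitioning and the volume of the top layer. However, our calibrants go through the same extraction in a similar wine, so these effects are already in the slope. Only the difference between wines biases the result, and among comparable whites that is probably around 10–20%, far short of a severalfold error. A very sweet or fortified bottle would deserve its own spike check.

So, with retention and ion ratio passing and the blanks clean, we should read 0.2 µg/L as the real penconazole concentration in the bottle, with a rough uncertainty of 20%, or about 0.16–0.24 µg/L. We apply no further recovery or enrichment correction, because the calibration includes both. Go ahead and book the robot.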